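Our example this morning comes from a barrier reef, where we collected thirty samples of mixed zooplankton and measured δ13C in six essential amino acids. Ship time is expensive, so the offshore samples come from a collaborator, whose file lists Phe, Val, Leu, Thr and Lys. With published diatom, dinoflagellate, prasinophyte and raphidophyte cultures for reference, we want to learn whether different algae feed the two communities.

Before merging those files, ask which amino acid you would lose. If it were lysine, the four algal groups would stay distinct. Here it is isoleucine, and without it you should expect diatoms and prasinophytes to overlap. If reef animals resemble the former and offshore animals the latter, keeping only shared columns throws away your answer.

Isoleucine needn't lead the first discriminant axis to matter this much. A lesser axis can carry the separation of one particular pair.

We know this from just one library, so here is your check. Calculate each culture's centred values as δ13C minus its own mean across all six acids. Drop one centred column, which costs nothing because they sum to zero. Fit linear discriminants with leave-one-out validation. Then start again from the raw values of the shared five. Read both confusion matrices pair by pair, because respectable overall accuracy can conceal one failure.

If the pair has merged, ask your collaborator for isoleucine. Failing that, pool the two sources, or compare individual centred amino acids between habitats without naming any algae.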